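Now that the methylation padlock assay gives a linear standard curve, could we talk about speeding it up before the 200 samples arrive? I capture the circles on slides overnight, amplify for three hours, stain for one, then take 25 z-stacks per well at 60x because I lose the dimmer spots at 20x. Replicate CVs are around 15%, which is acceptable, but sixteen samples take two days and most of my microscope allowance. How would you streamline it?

I'd tackle the dim spots first by including 15% PEG 4000 during amplification. On streptavidin slides, products tend to spread into faint, irregular shapes, and PEG keeps them compact and bright enough for 20x. Other surfaces may differ, so compare 0, 10, 15 and 20%.

Meanwhile, reanalyse existing data using five or ten fields and fewer planes, keeping roughly 500 spots per well. That contributes under 5% counting error, little beside your 15% CV.

If spots stay dim, try a 40x oil objective, which covers over twice the area. Your losses at 20x could also reflect low numerical aperture, so a 20x/0.75 with a brighter dye may work.

At the bench, test 20 to 30 minutes of staining, and two-hour amplification once spots are bright. Overnight capture costs no working time, so stagger batches of 32 to 48 samples. Try two-hour capture only if you need same-day results.

Before switching, compare both protocols on your standards and a few samples, including the least methylated. PEG can raise counts, so make a new standard curve.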